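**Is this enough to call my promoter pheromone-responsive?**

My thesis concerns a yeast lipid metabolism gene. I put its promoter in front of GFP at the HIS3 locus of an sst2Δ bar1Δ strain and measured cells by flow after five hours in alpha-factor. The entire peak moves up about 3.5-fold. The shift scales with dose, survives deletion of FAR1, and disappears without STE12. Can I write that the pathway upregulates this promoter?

**Best answer:** Correct for side scatter and run constitutive promoters in parallel before you write that. Sensitized cells responding to pheromone can accumulate three to four times more reporter regardless of what drives it, which could account for your entire shift. That effect also scales with dose and needs Ste12. Removing FAR1 prevents arrest, but the cells still shmoo and brighten.

1. Integrate PGK1 and TDH3 promoter versions at HIS3 in the same background. Include them and a nonfluorescent parent at every dose.
2. Draw gates that keep shmoos, and subtract the equally treated parent's signal to get F.
3. Divide F by linear side scatter, then take the treated/untreated ratio. Both controls should come out near one. Otherwise, scatter has not captured the effect.
4. Cross-check by dividing your raw fold change by the controls' raw fold change, propagating replicate error from both. Use your own control values, since the effect varies with strain and timing.

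Present raw and corrected numbers. A corrected value near one means no detectable specific regulation. Follow up a clear departure in either direction with RT-qPCR.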